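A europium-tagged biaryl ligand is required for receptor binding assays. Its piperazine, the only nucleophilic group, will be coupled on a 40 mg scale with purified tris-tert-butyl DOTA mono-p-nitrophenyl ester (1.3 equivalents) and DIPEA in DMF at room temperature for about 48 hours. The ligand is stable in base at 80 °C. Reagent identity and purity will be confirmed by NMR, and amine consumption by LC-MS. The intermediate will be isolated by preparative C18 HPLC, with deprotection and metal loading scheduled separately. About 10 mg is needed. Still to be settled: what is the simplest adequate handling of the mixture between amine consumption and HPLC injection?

Assuming a ligand mass near 400 g/mol, the reaction is about 0.1 mmol and uses roughly 90 mg of active ester. Complete coupling would give around 95 mg of protected conjugate, 14 mg of p-nitrophenol and up to 20 mg of unused reagent. Even allowing for mass lost on deprotection, the 10 mg requirement leaves a severalfold margin, so narrow fraction cutting is affordable.

The first consideration is whether the surplus ester needs destroying. Once the piperazine is acylated, the ligand has no remaining nucleophile, and further reaction is not expected. The ester is lipophilic and could run near the product, but the LC-MS already used to follow the coupling will show that separation, and overlapping edges can be discarded. The ligand's tolerance of hot base does not justify a hydrolytic quench, since it says nothing about the conjugate's tert-butyl esters, which would be put at needless risk.

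Removal of p-nitrophenol by alkaline washing is similarly hard to justify. Fourteen milligrams is a small load for a preparative column, and this small, strongly absorbing phenol should ordinarily elute ahead of a biaryl bearing three tert-butyl esters. Extraction would add transfers and possible emulsions to do a job the gradient already does. Premature deprotection in dilute acidic eluent is also minor, being slow at room temperature compared with a chromatographic run, and those groups are due for removal anyway.

That leaves the injection solvent. A millilitre or two of DMF containing a few equivalents of DIPEA could distort peaks if injected neat, while excessive water could precipitate the conjugate. Ordinary sample dilution deals with both, and the total solute of roughly 150 mg fits within a few runs on a typical 20 mm column.

The mixture will therefore be diluted with acidified water and acetonitrile to a clear, mildly acidic solution, filtered and injected directly in portions, with no separate quench, extraction or evaporation. This is very likely to deliver ample intermediate of suitable purity.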